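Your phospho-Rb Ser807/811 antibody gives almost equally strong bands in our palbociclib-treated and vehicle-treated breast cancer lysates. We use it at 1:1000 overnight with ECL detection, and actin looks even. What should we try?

First run a known sensitive line, such as MCF7 or T47D, with vehicle or 1 µM palbociclib for 24 hours beside your samples, and probe for total Rb too. The phospho band at about 110 kDa should drop sharply, which separates a treatment problem from a detection problem.

If the control responds, your cells are probably still phosphorylating Rb. Short treatments can miss the decrease, while CDK2 can restore phosphorylation by 48 to 72 hours or maintain it in resistant cells. Try 0.1 to 1 µM for 16 to 24 hours in subconfluent, growing cultures. If total Rb is absent, as in MDA-MB-468 or BT-549, your band is nonspecific and you need an Rb-positive line.

If the control also looks unchanged, suspect saturation, since strong ECL bands can hide large differences and even actin doesn't exclude this. Take shorter exposures, load 10 to 15 µg alongside half and quarter amounts of vehicle lysate, and dilute the antibody to 1:2000 or further. If that series is linear, make fresh palbociclib, checking that it dissolves fully, and confirm arrest by EdU incorporation.

To test the antibody itself, treat lysate prepared without phosphatase inhibitors with lambda phosphatase. If the band survives, or persists in arrested control cells, send us the lot number and uncropped blots, and use phospho-Ser780 as an alternative readout meanwhile.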